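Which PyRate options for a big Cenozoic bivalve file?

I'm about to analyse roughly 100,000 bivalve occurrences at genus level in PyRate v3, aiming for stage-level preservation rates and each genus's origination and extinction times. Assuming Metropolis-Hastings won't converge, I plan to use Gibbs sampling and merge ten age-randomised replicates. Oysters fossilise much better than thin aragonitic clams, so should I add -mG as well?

On some bivalve datasets this large, Gibbs sampling with -mG gives posterior values that jump occasionally, even many iterations in. A calm trace can therefore mislead you. Without the flag, preservation rates and origination and extinction times come out almost identical to Metropolis-Hastings estimates. That doesn't guarantee accuracy when oysters and clams really preserve differently, so state that your model ignores this. Run without -mG, look through each whole trace, and plot all ten replicates' preservation rates together, stage by stage, before you merge anything.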